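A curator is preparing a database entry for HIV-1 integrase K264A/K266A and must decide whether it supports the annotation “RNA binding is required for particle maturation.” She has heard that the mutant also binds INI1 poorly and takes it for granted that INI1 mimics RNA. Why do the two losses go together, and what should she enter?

Start with how the measurements arise. Below saturation, background-corrected signal tracks the amount of complex. Define R as mutant signal divided by wild-type signal for TAR, and P likewise for INI1. Both ligands need an overlapping part of the C-terminal domain, and in the isolated domain this mutant lowers R and P about equally.

Shared contacts, with acidic INI1 residues imitating phosphates, could produce that pattern. So could disturbed folding. Matching ratios therefore do not establish mimicry, and they need not carry over to genomic RNA in virions.

A maturation defect could follow from either loss. Singling out RNA requires low R with P near one, or independent evidence. LEDGF cannot supply P, because W235E retains LEDGF while losing INI1. The evidence to look for is a triplicate, subsaturating INI1 pull-down of full-length mutant beside equal wild type, W235F and W235E, followed by confirmation of INI1 in virions.

She should enter “reduces TAR RNA and INI1 binding similarly in the isolated domain,” list the maturation phenotype separately, and omit both causal claims.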